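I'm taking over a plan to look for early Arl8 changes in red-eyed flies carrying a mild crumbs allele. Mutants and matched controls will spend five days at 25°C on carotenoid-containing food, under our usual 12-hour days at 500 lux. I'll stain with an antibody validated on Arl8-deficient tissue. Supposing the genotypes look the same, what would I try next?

Most people would question the antibody's specificity, but its validation covers that.

I'd ask how much stimulus actually reaches the cells, since we are passing a modest input through a filter. A weakness that shows only under pressure can stay invisible when so little gets through.

In white-eyed flies this defect requires light, probably because rhodopsin turnover taxes the lysosomes. Our lamps are dim and red pigment screens the photoreceptors further, so I could wrongly decide that pigmented flies never develop it.

I'd try brighter days next. White-eyed mutants show the change, with retinas intact for ten days, under 12 hours at 2,100–2,500 lux and 12 hours of darkness. Red eyes need their own calibration, so I'd pilot that range and a higher one for five and ten days, keeping the nights dark. Controls with no Arl8 rows and few clusters would suggest too little light, and frequent large clusters too much. I'd compare genotypes where controls form rows and phalloidin shows undamaged mutant rhabdomeres.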